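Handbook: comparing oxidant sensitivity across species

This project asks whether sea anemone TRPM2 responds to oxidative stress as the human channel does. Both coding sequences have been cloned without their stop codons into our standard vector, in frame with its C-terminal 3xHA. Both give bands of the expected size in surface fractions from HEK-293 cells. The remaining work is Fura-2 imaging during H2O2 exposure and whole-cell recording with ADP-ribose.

Shorten both tags to one HA copy before comparing species. Triple HA distorts these channels in opposite directions, which surface blots cannot reveal.

1. Insert a stop codon immediately after the first HA repeat in the human construct. Three copies nearly abolish its H2O2 response and strongly reduce its ADP-ribose currents despite surface delivery. One copy largely restores function.
2. Make the same change in the anemone construct, and sequence both. Here triple HA preserves ADP-ribose currents but creates an H2O2 response that the native channel lacks.
3. Include untagged versions and mock-transfected cells. Shortening reduces the anemone artifact but may leave some, and full recovery of the human channel is unproven.
4. Image with 10 mM H2O2, then record with 0.2 and 0.6 mM ADP-ribose at matched pipette calcium. Divide peak current by capacitance to allow for cell size. You need both stimuli because normal currents can accompany an artificial peroxide response.
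5. Look for gained as well as lost responses, and report a species difference only if the untagged channels show it too.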